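Can a test be unfair when everything in it is treated alike?

Eggplant breeders raise embryos from immature pollen by culturing anthers. On the standard medium, certain lines make only shapeless tissue and seem incapable. The same lines make embryos on a dilute, low-sugar medium with a different hormone, although which change matters is unknown.

Modellers often shrink the electrical charges in a simulation by one customary factor. This can describe magnesium's binding to acidic groups acceptably while making calcium's too weak, probably because bound calcium keeps more of its charge. A false preference for magnesium results.

In each case, the common setting fits one candidate better than another, and the misfit passes for a weakness of the candidate.

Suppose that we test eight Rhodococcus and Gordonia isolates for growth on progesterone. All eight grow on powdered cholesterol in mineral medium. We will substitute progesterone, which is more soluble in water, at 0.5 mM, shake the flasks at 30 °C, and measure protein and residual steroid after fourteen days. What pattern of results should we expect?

Eight different organisms will receive a new substrate in one inherited form, so some may fail merely because that form suits them poorly. Plain powder corresponds to the standard anther medium or the customary factor. Expect controlled positives to be informative, but the number of progesterone users may come out too low.

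Unlike a charge factor, delivery cannot be tuned along one scale, because carriers are not interchangeable. The need varies with both strain and steroid, for unknown reasons. A strain can grow on cholesterol unaided and still require cyclodextrin for the more soluble testosterone. Neither the cholesterol record nor greater solubility therefore protects this plan. To learn whether progesterone is affected:

1. Establish each isolate's carrier tolerance on a known substrate.
2. Offer progesterone without carrier, with 0.5–1.5% methyl-β-cyclodextrin, and with 0.05–0.5% tyloxapol.
3. Match each condition with inoculated steroid-free and uninoculated steroid controls.
4. Accept reproducible net growth with removal in any condition, and write "not detected" only when all three fail.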